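HL-60 leukaemia cells die in greater numbers with PIR3.5, a supposedly inactive control, than with the kinase inhibitor it accompanies. Nobody knows why. Subtract that death as background, and the inhibitor's own killing disappears from the calculation.

In worm embryos, fluorescent dextran seems a passive reference for protein gathering around the division spindle. Yet it gathers there too, for unknown reasons, so dividing by it can erase real enrichment. Both references do some of what is being measured.

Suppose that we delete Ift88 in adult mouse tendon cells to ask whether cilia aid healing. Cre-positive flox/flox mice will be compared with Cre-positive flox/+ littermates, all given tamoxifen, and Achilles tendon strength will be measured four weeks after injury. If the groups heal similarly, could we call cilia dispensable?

This baseline receives part of the treatment, and any response to that part drops out of the comparison. The flox/+ mice lose one allele. If that weakens healing, they approach the knockouts, and a real need for cilia could go unseen.

So the conclusion would be premature. In adult muscle stem cells, deleting one Ift88 allele can reduce both ciliation and regeneration, making heterozygotes a partial-loss group that shrinks the apparent knockout effect. For tendon, this is a suspicion to test. Use tamoxifen-treated, Cre-positive +/+ littermates as controls and keep heterozygotes separate. Then compare strength across all three genotypes, and score the percentage of ciliated cells in at least four mice of each.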